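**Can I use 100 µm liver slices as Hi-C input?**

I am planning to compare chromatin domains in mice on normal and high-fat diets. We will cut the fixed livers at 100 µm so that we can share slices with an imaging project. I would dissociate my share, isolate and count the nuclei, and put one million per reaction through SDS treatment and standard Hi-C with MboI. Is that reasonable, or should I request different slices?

**Best answer:** Use the 100 µm slices and follow your standard protocol. There is no need to ask for a separate cutting session.

Thickness does matter when the section itself goes through Hi-C as an intact, floating piece of fixed liver. Under those conditions MboI performs poorly above about 10 µm, and the solution is to section at 8–10 µm. A good micrococcal nuclease digest offers no reassurance there, because that enzyme copes with much thicker tissue.

You, though, are releasing the nuclei before they ever see SDS. Detergent and enzyme will reach them in suspension, just as they would reach nuclei prepared from an unsectioned lump of liver. Counting also fixes the amount of enzyme per nucleus, whatever the dimensions of the starting slice. Thinner sections would actually work against you, since the blade would cut through more of the nuclei you hope to recover whole.

Look at the suspension for clumps while counting, and save the routine digestion and ligation aliquots for a gel. Go ahead with the shared slices.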